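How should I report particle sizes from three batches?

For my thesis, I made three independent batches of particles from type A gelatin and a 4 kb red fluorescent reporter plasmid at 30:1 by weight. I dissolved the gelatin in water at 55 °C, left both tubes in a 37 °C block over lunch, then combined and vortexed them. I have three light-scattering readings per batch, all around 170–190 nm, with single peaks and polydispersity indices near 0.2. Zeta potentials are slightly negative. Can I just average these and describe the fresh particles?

A hasty average would treat your nine readings as nine independent preparations and overstate your precision. You have three replicates, and with that understood, ordinary averaging is right.

The 55 °C in your description deserves a brief look. When gelatin is still that hot as plasmid is added, the particles tend to be more than twice as large and much less uniform, and it is worth remaking them. Your tubes sat at 37 °C over lunch before they met, so that problem does not apply. Keep your batches and proceed as usual.

1. Inspect the raw readings. Look for smooth correlation curves, flat baselines and steady count rates. Exclude a run only for an identifiable fault, such as dust, and record why.
2. Confirm that the software used the correct measurement temperature and the matching viscosity of water, because both enter the diameter calculation.
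3. Average the three Z-average diameters within each batch. Do the same for polydispersity index and any repeated zeta readings. These repeats describe how consistently the instrument measures one sample.
4. Calculate the overall mean from the three batch means as M = (m1 + m2 + m3)/3. For the standard deviation, square each batch mean's difference from M, add the squares, divide by two and take the square root.
5. Report each quantity as mean ± standard deviation, with n = 3 independent preparations. Call the size a hydrodynamic diameter and show a representative intensity distribution.
6. State the gelatin source and Bloom value, plasmid length, concentrations, mass ratio, pH and time since preparation. List the dissolving and mixing temperatures separately so that a reader can repeat what you did.

Your numbers describe small, reasonably uniform particles freshly prepared in water, and you can report them as such without further treatment.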